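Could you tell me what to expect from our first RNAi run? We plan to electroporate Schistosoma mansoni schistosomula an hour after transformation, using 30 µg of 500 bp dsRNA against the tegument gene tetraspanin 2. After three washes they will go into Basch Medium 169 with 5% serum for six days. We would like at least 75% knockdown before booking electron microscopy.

People usually fear that the larvae won't last six days, but survival is generally good in the medium you've chosen.

My concern is that you are counting on a momentary treatment for the whole dose. Methods that go by the name of their most conspicuous step often include a long incubation too, and that may be where much of the material gets in.

Your washes remove that second opportunity. I'd expect about 50% knockdown, which is enough to persuade you that delivery is working, yet may leave enough protein for the tegument to look normal.

Long dsRNA can act mainly through continued soaking in worms this young. The likely reason is that the gut takes it in almost at once, although that is unproven. Gut targets fare even worse after a pulse and wash, at 0–15%, but soaking without any pulse brings both kinds to roughly 75% or more.

Keep about 400 worms in 1 ml of your medium with 30 µg/ml dsRNA for the full six days. As laboratories report differing results, run this once beside your original plan, each with an irrelevant-dsRNA control, and see the qPCR before you book the microscope.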